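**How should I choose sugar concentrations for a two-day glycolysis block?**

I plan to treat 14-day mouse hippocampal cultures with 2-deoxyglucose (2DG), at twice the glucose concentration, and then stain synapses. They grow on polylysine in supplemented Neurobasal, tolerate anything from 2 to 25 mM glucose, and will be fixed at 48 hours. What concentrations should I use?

**Best answer**

Your tolerated range describes neurons with nothing hindering them. A reduced supply often seems ample until the system is strained, because spare capacity covers the gap. Cells short of the export protein SEC23A, for instance, deliver a little cargo almost normally but lag with a lot, probably because a related protein can cover only light work.

Here the supply is glucose and the strain is 2DG. Choosing from the bottom of your range would underestimate the neurons' needs, and you could mistake cell loss for synaptic remodelling.

Holding the ratio won't protect you. At 1:2, death by 48 hours rises as glucose falls, even though there is less inhibitor, possibly because too little glucose gets through. That direction is better established than any threshold.

Start at 10 mM glucose with 20 mM 2DG, which can leave survival at control levels. Give controls the same glucose with 20 mM mannitol. Count propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei in independent preparations, continuing past 48 hours. If there is excess death, try more glucose.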